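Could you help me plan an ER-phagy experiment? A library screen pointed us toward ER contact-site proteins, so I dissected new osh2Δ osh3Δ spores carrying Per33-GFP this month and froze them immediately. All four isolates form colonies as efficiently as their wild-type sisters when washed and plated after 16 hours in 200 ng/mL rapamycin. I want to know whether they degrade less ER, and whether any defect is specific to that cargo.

Use the standard overnight cleavage assay. I would change it if your only evidence of survival came from an unexpectedly healthy library stock, because passaging can select suppressors and a remake may then die in rapamycin. Your isolates are fresh and already survive the full treatment, so you have no need for a degron or an earlier endpoint.

Grow the four isolates and their wild-type sisters to log phase, with an atg40Δ strain as a defective control. Collect untreated samples, add 200 ng/mL rapamycin, and harvest again at 16 hours. Blot the extracts for GFP, keeping both bands within the detector's linear range. For each lane, divide free GFP by the sum of free GFP and intact Per33-GFP, then normalize to treated wild type. Treat the independent isolates as biological replicates.

To test specificity, measure Pho8Δ60 activity in matching strains. Reduced Per33-GFP processing with normal Pho8Δ60 induction supports a selective defect, although you would need other cargo reporters to show that only ER is affected. If both fall, suspect a general autophagy problem.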